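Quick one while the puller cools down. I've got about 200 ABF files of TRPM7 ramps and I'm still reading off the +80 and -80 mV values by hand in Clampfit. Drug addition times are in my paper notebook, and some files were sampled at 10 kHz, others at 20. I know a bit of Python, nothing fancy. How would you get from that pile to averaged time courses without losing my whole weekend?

I'd use pyabf, pandas and matplotlib, with one spreadsheet holding your notebook information. Expect an afternoon, much of it typing.

- Make a CSV with one row per file, giving filename, cell ID, culture date, condition, capacitance, drug on and off times, and an include flag. Express times as seconds from the file start. If you noted clock times, abf.abfDateTime gives you the starting point.
- Load each file with pyabf.ABF(path), loop over abf.sweepList and call abf.setSweep(n). Current is then in abf.sweepY, command voltage in abf.sweepC and time within the sweep in abf.sweepX. Check the channel and whether the units are pA or nA.
- Select the ramp by its start and end times, so that voltage steps are excluded, then average the current between +78 and +82 mV and between -82 and -78 mV. Selecting by voltage handles both sampling rates automatically. Plot sweepC once per protocol, and if it looks wrong, rebuild the ramp with numpy.linspace.
- Get sweep times from abf.sweepTimesSec and check them against your known interval between ramps. Subtract the drug addition time, divide currents by capacitance, and save one table with a row per sweep. Join any files from the same cell using their start times.
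- Put each cell on a common time grid, such as every two seconds, using numpy.interp with left and right set to NaN so that short recordings aren't extended. Then calculate the mean, SEM and number of cells at each time for each condition.

Get this working on one 10 kHz and one 20 kHz file that you've already measured by hand before running the rest. Have it save a plot per cell with the drug time marked, because lost seals and notebook typos stand out immediately.

If Python stalls, put Clampfit cursor pairs around each voltage and use Statistics to measure all sweeps at once. For future recordings, add comment tags in Clampex at each solution change.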